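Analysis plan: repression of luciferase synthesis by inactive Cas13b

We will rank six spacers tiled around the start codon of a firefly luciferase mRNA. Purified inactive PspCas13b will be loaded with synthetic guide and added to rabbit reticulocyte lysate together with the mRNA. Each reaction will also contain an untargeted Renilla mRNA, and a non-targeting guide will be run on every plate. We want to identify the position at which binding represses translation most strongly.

Most people would first divide firefly by Renilla signal, normalise to the non-targeting guide and rank the spacers. We will do exactly that.

Such rankings can mislead in mammalian cells expressing guides from U6, because the guides stay largely nuclear and good spacers may barely block translation. There, a modified U1 cassette supplies capped, exported guides. Our complexes are preassembled and mixed directly with their target in lysate, so no export is needed. We will report mean repression with confidence intervals and treat weak repression as poor blocking under these conditions.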